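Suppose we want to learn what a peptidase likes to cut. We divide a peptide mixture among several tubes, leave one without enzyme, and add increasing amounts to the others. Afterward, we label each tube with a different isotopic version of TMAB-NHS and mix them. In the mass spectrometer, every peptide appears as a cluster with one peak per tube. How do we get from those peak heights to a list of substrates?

A peak can shrink because of the labeling reagent itself. TMAB-NHS may carry impurities that iodinate tyrosine and histidine and cyanylate cysteine, and each tag comes from its own preparation. If f is the fraction diverted, the ratio you observe is the true ratio times (1 − f_enzyme)/(1 − f_control). Imagine losing 30% in the enzyme tube alone. An untouched peptide now passes for a weak substrate. Put that loss in the control, and it conceals real cutting.

So search for additions of 125.897 and 251.793 daltons on tyrosine and histidine, and 24.995 on cysteine. Then, most importantly, discard all peptides containing these residues, which may be half your library. Why discard the unmodified ones? They are precisely where the missing material came from.

Score what remains as one minus the enzyme-to-control ratio, demand a dose response, and swap tags between replicates. Call the three residues untested. We don't know that every batch misbehaves, so label identical untreated aliquots with each tag. Only equal channels and negligible side products justify restoring those peptides.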